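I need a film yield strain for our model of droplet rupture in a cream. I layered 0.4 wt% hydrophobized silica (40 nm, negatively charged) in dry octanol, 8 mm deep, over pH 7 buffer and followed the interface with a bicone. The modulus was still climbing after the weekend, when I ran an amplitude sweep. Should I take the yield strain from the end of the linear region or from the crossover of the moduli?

Most people would first rerun with presaturated liquids to get a steady film. That could make things worse. Water in octanol appears to weaken repulsion between particles, so aggregates sink onto an interface that would otherwise repel them. The bicone reads this sediment as film, and presaturation supplies the water from the start. Neither yield strain is usable yet.

Stand your dispersion in dry, partly wet and saturated octanol, and in dry octanol over buffer, for the whole run, matching the cell's material and depth. Follow haze and supernatant concentration. Convert the mass concentration lost, Δc, into monolayers with N ≈ ΔcH/(0.6ρd), where H is oil depth, ρ particle density and d diameter. Losing a tenth would give you about 50.

Also compare pendant drop tension with a particle-free blank at several pH values. Unchanged tension, haze and no plateau together indicate probable sediment, so that sweep should stay out of your model. If tension falls and impurities are excluded, repeat with dried oil and sweep before appreciable deposition. Test the cream separately, because vigorous mixing can force adsorption.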